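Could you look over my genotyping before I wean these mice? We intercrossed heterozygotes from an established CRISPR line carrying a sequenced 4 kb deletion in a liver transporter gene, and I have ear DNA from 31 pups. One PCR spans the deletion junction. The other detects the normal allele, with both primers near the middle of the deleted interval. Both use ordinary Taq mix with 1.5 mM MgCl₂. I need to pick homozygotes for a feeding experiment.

Most people would run both reactions as they stand and pick pups with only the junction band. That is the right plan here.

Extra work is needed when a wild-type primer must reject an allele differing by a tiny indel, because Taq can extend the mismatched primer at 1.5 mM MgCl₂. You would then try both hotter annealing and roughly 0.8–1.0 mM magnesium. Experience varies between labs on whether temperature is enough, so you would check on known mutants.

Your deletion removes both binding sites for the normal-allele primers, leaving no near match at that locus to extend. Keep your mix and program.

Run the two reactions on each pup, together with a heterozygous parent, a wild-type mouse and water. The parent should give both products, the wild type only the normal product, and water neither. Score pups with both bands as heterozygous, those with only the normal band as wild type, and those with only the junction band as homozygous. Re-extract any pup that gives nothing.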